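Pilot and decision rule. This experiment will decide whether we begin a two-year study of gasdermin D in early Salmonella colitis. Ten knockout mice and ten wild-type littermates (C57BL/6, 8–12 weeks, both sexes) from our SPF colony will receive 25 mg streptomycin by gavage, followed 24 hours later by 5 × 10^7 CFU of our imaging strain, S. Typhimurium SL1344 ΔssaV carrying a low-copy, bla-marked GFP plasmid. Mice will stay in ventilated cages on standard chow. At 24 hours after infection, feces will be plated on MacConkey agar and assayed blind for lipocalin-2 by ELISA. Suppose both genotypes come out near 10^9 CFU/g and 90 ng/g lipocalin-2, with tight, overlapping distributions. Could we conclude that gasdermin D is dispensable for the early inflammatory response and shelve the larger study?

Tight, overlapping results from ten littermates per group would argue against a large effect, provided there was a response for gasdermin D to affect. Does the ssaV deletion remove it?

It disables SPI-2 and spares SPI-1, the main driver of early colitis, so the genetics alone give me no warning. The warning comes from a small amount of experimental data and couldn't have been reasoned out. In SPF mice given streptomycin, SPI-2 mutants can colonise fully yet cause almost no inflammation by 24 hours. After ampicillin they inflame the gut much more reliably, although the margin varies with the microbiota.

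I can still test the decision rule by imagining that gasdermin D is essential. The knockouts would then sit near the healthy level, up to around a hundred ng/g of lipocalin-2, which is just where they are in this scenario. To call the protein dispensable, I would need both groups to be inflamed, with values in the thousands. Here neither is, and more mice would only measure two baselines more precisely.

I wouldn't conclude that gasdermin D is dispensable or shelve the study. Since the plasmid's bla marker confers ampicillin resistance, I'd pretreat with 20 mg ampicillin by gavage and infect with 5 × 10^7 CFU a day later. Once lipocalin-2 and caecal histology confirm day-one colitis in a few wild types from this colony, I'd run the ten littermates per genotype that way.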